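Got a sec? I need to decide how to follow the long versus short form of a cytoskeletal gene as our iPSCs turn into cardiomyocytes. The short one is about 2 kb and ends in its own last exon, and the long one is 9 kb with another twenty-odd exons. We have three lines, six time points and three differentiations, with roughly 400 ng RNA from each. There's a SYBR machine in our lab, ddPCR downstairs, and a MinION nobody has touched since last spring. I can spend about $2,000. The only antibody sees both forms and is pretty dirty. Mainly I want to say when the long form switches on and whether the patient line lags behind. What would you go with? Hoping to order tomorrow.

I'd use isoform-specific SYBR qPCR, which should cover your 54 samples for roughly $1,000 to $1,400.

Order two primer pairs per isoform and keep the better one. For the short form, span the junction into its unique last exon. For the long form, span a junction just past the divergence, with the forward primer upstream of any internal promoter on heart H3K4me3 tracks. Even an antisense promoter can sometimes drive a sense RNA sharing the distal exons. Add a distal long-form assay as a cross-check, TNNT2 to track differentiation, and three candidate references such as TBP, RPLP0 and HPRT1. If only the distal assay rises, suspect an internal start and time the switch by the upstream one.

Reverse transcribe 200 ng of DNase-treated RNA with random hexamers, since oligo(dT) alone underrepresents the upstream parts of a 9 kb transcript. Dilute to 100 µl and run 2 µl per 10 µl reaction in duplicate, with 300 nM primers at 60°C. First check efficiencies (90 to 110%) and no-RT controls using spare cardiomyocyte RNA.

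Plot each isoform and their ratio, treating differentiations as replicates, and define "on" beforehand. Compare against TNNT2 too, because the patient line may simply differentiate more slowly. With one patient line, a lag won't by itself implicate the genotype.

Use ddPCR if onset falls beyond about Cq 32 or you need absolute isoform proportions. The MinION is only worth reviving if the transcript structures are uncertain, and I'd save the antibody for an endpoint western, where size separates the forms.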